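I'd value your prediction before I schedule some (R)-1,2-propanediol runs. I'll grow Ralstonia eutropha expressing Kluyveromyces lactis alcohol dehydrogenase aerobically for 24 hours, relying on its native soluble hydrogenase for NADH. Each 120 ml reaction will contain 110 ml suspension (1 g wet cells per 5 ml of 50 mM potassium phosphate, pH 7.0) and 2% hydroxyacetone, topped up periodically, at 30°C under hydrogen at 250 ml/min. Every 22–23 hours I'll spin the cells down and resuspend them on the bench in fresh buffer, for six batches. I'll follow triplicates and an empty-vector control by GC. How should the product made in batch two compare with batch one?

Output in batch two depends on how much hydrogenase, alcohol dehydrogenase and intracellular NAD survive the first day and the transfer. Cells in phosphate buffer can replace little protein, but hydrogen supplies the reducing power, so there is no internal fuel reserve that must last.

Exposure to air is an obvious concern, since oxygen inactivates many hydrogenases. The soluble NAD-reducing enzyme of R. eutropha, however, is oxygen tolerant. It normally supports growth on hydrogen with oxygen present, and here it has already been made and harvested aerobically before batch one. Oxidised enzyme is readily reactivated by hydrogen and a little NADH, and such a dense suspension will quickly consume dissolved oxygen. Even an hour of recovery would cost only about 5% of a batch. A large drop would require extensive irreversible damage during brief handling, which is unlikely.

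Gradual wear is more plausible. Hydroxyacetone is a reactive carbonyl compound, and 2% is roughly 0.27 M, so prolonged exposure could damage proteins or promote cofactor leakage. Some cells will also be lost at each spin. With intact cells at neutral pH and 30°C, these effects are more likely to accumulate over several batches than to cause a collapse after one.

Carryover works in the opposite direction. Roughly 20 g of wet cells could retain 10–20% of the reaction liquid and its diol, inflating the next endpoint enough to hide a modest decline. A GC sample taken just after resuspension and mixing allows this to be subtracted.

Batch two should make about as much new (R)-1,2-propanediol as batch one, or slightly less, with 80–100% as a rough planning estimate under the same feeding. Any decline should be more evident in later batches, and anaerobic harvesting should not be needed.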